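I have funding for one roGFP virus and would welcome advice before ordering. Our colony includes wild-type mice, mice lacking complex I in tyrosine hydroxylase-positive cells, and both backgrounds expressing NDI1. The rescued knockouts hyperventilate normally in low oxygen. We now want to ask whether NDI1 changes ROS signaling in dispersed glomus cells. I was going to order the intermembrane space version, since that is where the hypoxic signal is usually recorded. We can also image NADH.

Order the matrix-targeted version, because the matrix is the side that NDI1 faces. Your intended probe would probably show a rise in both wild-type and rescued cells, concealing the difference you want to find. In the matrix, expect opposite signs: ROS should fall without NDI1 and rise with it, even on the wild-type background. Keep all four genotypes and use plain wild type as your reference.

Make sure the transgene brings no GFP with it. Collect uninterrupted traces through normoxia, hypoxia near 15 mmHg and washout. Your endpoint is the change in background-corrected F400/F484 from baseline to late hypoxia, with an increase indicating oxidation. Once the cell recovers, verify the sensor with 0.1 mM hydrogen peroxide. The reversal has not been widely tested, so run a pilot to estimate its size and scatter.

Next, image NADH with 1 µM rotenone. The drug should raise NADH and block further hypoxic increases in wild type, while sparing the response in NDI1 cells.

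Reversible matrix oxidation restricted to NDI1 cells would show altered compartmentalization, although it would leave open whether ROS or NADH restores breathing.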